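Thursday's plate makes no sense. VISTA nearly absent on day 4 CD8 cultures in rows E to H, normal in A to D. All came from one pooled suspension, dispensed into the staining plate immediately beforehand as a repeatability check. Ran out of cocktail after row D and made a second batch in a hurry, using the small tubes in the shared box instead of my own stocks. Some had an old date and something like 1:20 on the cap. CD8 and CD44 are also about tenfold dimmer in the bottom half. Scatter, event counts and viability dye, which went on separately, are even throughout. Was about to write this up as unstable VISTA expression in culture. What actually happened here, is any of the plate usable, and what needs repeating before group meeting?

Your second cocktail was almost certainly too dilute. The tubes marked 1:20 were probably prediluted working stocks, so using your usual volumes gave rows E to H about a twentieth of the intended antibody. Age or poor storage may have weakened them further, and a pipetting slip is the next possibility. Three markers dropped together exactly where the cocktail changed, while the separately added viability dye held steady. Since all wells came from one suspension, this isn't evidence of unstable VISTA. It's a dim marker on activated CD8 cells, so the same loss that leaves CD8 and CD44 visible pushes it into background.

Rows A to D are usable, provided the controls you gate against didn't come from the second batch. Present them as technical replicates of one day 4 pool. Exclude the antibody measurements from E to H and record why. Their counts, scatter and viability are fine, but don't rescale the fluorescence or move gates to rescue it. If you made compensation controls from the shared tubes, redo those too.

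Before group meeting, photograph the caps and ask the owner what the tubes contain, which may settle it in five minutes. You only need a small repeat. Stain one pooled suspension in triplicate with your own stocks and with the shared tubes as used on Thursday, adding a VISTA fluorescence-minus-one control and keeping the cytometer settings unchanged. If only the shared tubes give dim staining, they're responsible. If both look normal, it was probably a mixing error. Older cultures will do for this comparison, though repeating the full repeatability check needs day 4 cells and one master mix, made with 15 to 20% extra.

If there's no time, show A to D and say that the other half was excluded because a second cocktail stained all three markers weakly.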